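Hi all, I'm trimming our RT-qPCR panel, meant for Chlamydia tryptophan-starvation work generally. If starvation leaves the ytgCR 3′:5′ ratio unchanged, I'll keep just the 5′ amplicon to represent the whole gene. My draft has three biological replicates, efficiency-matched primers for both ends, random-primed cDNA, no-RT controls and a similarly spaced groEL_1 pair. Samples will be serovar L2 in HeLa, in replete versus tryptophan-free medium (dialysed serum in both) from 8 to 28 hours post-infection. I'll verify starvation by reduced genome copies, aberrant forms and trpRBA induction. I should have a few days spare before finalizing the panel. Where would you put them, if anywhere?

The 3′:5′ ratio registers the relative abundance of two stretches of ytgCR RNA, here after twenty hours in tryptophan-free medium. An unchanged ratio is meant to show that the 5′ amplicon represents the whole gene in tryptophan-starvation work generally. That requires an assay able to see an imbalance, bacteria that are really starved, and a starvation treatment representative of those the panel will later meet.

The assay is well covered. Matched efficiencies limit amplification bias, random priming avoids favouring one end, and no-RT controls expose genomic DNA that would pull the ratio towards one. The groEL_1 pair helps separate general degradation from a gene-specific effect. Reduced genome copies, aberrant forms and trpRBA induction together establish a real starvation response.

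Those markers do not establish that all routes to starvation affect a transcript alike. Omitting tryptophan from the medium leaves host pools and protein turnover to supply a trickle. Interferon-γ, the other standard route, induces host indoleamine 2,3-dioxygenase, which actively destroys intracellular tryptophan. Both can produce all three markers while differing in the depth and timing of depletion. That matters because ribosomes stalled at tryptophan codons can expose downstream RNA to premature termination or decay, and ytgCR contains a run of three such codons. The ratio could thus stay flat under medium depletion yet fall under interferon. This is only a risk, but once the 3′ amplicon is dropped, the panel could never reveal it. More replicates of the present comparison would leave it untouched.

The spare days are best spent on an interferon-γ arm in the same HeLa and L2 system, pretreating the cells so that depletion takes hold early, and using matched untreated cultures with the existing primers and starvation markers. If the ratio stays unchanged in both verified models, with intervals narrow enough to exclude a meaningful shift, the 5′ amplicon can reasonably stand alone. If it shifts in either, both amplicons stay in the panel.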